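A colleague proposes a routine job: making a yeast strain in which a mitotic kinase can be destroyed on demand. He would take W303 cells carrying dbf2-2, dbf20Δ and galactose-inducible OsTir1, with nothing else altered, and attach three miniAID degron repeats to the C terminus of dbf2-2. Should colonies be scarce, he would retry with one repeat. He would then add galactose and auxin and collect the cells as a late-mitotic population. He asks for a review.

The usual approach is to tag directly and trust the degron to be harmless until induced, and here that trust is misplaced. In W303 lacking DBF20, dbf2-2 with this tag is already lethal, largely because too much Cdc14 phosphatase stays in the nucleolus. His one-repeat fallback dies too.

He should begin by introducing CDC14-TAB6-1, which relaxes Cdc14 anchoring, and then add the three-repeat tag, selecting at 25°C and sequencing both alleles. The resulting strain grows efficiently and still ceases to proliferate on galactose with auxin. He should spot it at 30°C on glucose and on raffinose plus galactose, with and without auxin, accepting clones that fail only under full induction while the untagged parent grows. All controls need CDC14-TAB6-1 because it alters Cdc14 regulation, and a western blot must show depletion before he settles on a collection time.

The collection plan also needs changing, since induced cells can finish mitosis and bud again. For his late-mitotic population, he should heat untagged dbf2-2 cells that lack CDC14-TAB6-1.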